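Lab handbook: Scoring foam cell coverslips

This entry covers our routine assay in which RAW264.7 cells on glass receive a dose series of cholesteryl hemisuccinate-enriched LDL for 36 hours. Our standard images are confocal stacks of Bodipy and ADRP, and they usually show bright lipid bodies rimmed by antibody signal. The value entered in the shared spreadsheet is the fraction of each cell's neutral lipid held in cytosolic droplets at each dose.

Test every ADRP-rimmed body for a LAMP-2 ring before recording it as a droplet. Under this loading, convincing ADRP rims can surround lipid that other evidence assigns to endolysosomes.

1. Run acetylated and native LDL alongside, in serum, and record viability. These provide true droplets and a baseline, while serum limits native LDL loading.
2. Put LAMP-2, ADRP and Bodipy on one coverslip, because separate stains cannot show whether a particular rimmed body has a lysosomal membrane.
3. Take intensity profiles from single slices, since projections superimpose unrelated structures.
4. Choose a LAMP-2 threshold that leaves acetylated LDL droplets negative, so that nearby lysosomes are not mistaken for rings.
5. Score Bodipy flanked by LAMP-2 peaks as endolysosomal regardless of ADRP. This decision matters most, as it can reassign the bulk of the lipid.
6. Divide the volume of ADRP-positive bodies lacking LAMP-2 rings by the cell's total Bodipy volume. Log double-positive and unresolved bodies separately so that they cannot inflate the result.

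Other groups' results are mixed, so confirm the assignment in our cells by electron microscopy, looking for an endolysosomal bilayer or a droplet monolayer.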